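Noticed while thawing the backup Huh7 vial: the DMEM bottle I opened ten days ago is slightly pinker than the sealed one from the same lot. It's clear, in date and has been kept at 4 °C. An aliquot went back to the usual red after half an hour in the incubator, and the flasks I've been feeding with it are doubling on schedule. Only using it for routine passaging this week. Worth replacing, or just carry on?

Carry on, the medium is fine. An opened bottle loses CO2, which raises the pH slightly and turns the phenol red pinker. The return to red in the incubator confirms that, and your cells are growing normally.

Keep the cap tight and warm only what you need. If the freshly thawed Huh7 are going into it, give their medium 15 to 30 minutes in the incubator in a vented flask first, since cells just out of the freezer are less tolerant of alkaline medium.

With serum added, a bottle is usually good for about four weeks at 4 °C. Replace it sooner only if it turns cloudy, goes yellow or stays purple after equilibrating.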